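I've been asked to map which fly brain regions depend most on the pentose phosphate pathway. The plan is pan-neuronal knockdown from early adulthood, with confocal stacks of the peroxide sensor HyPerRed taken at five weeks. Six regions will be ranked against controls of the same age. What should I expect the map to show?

I notice that the perturbed cells must also keep the detector running. If a perturbation hampers detection, the output describes that handicap instead of the intended process. I remember this from enzyme kinetics, where a mutation slows the chemistry used to trap a closed enzyme, and closing itself gets recorded as sluggish.

My equivalent of the trap is HyPerRed. Should knockdown disable it, a badly affected region could rank as the most resistant.

So I shouldn't count on bright hotspots. Chronic redox disruption can black out these sensors well beyond ordinary ageing, probably through the imbalance itself, though evidence is slight. My map may be blank. I'll pilot both genotypes from day five onward, checking each region and age against sensorless tissue, then adapting the larval challenge of 600 µM peroxide and subsequent 10 mM pyruvate. I'll rank by fluorescence only while everything responds. At five weeks, I'll map damage in fixed brains, as 4-hydroxynonenal over N-cadherin relative to each region's control.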